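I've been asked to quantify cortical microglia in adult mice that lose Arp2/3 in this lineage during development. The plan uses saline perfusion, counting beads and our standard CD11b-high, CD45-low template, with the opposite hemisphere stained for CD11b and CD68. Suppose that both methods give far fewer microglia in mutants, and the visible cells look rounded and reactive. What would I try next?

The obvious worry is that fragile cells break during dissociation, but that wouldn't explain a shortfall in intact sections too.

What my two counts share is an entry requirement: a cell exists only if it shows one particular protein. Disturbed cells can stop displaying their identifying features, and then get recorded as gone. I remember that sensory neurons overloaded with a fluorescent protein can lose the Nissl stain used to count them, possibly through disrupted protein synthesis, while still sitting in the tissue.

CD11b could be doing that in both my assays, so their agreement proves little. I might announce microglial loss while overlooking the most changed cells.

It would be tempting to hunt for them at higher CD45, but reactive histology doesn't warrant that prediction. After developmental Arp2/3 loss, microglia can stay CD45-low, with one population retaining CD11b and another falling far below it. That rests on one model and has no established cause, so I'll measure it. I'll gate live CD45-positive singlets, remove CD3, CD19, Ly6C and Ly6G events, and view all CD11b levels against a fluorescence-minus-one control, recording low/(low + high) per mouse. In sections, I'll validate IBA1 against PU.1 in both genotypes, recount, and only then score CD11b.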